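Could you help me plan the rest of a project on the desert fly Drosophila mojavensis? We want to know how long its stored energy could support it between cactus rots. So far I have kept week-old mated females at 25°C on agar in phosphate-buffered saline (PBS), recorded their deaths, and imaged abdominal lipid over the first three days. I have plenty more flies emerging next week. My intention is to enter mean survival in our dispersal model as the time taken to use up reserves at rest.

Please test the medium before using that value. On PBS agar, D. melanogaster can die days before its reserves would dictate, so your model could make the flies seem less enduring than they are. Retaining the salts, trace metals and buffer of the synthetic holidic diet prolongs survival in that species, at the upper end to roughly ten days at 29°C. The evidence is narrow, and the cause could be minerals, pH or reduced salt. A desert species may respond differently.

**Make the mineral agar.** Check these quantities against the standard holidic recipe. Sterilise 20 g agar in roughly 850 mL purified water by autoclaving. Once it reaches about 60°C, mix in 100 mL sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Follow with individual stocks delivering 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Top up to a litre and dispense, adding no other nutrients.

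**Compare four media at once.** This is the decisive part. Randomise next week's flies to mineral agar, PBS agar, plain water agar, and mineral agar with no acetic acid but the same pH. The last controls for the acid's roughly 10 kcal/L. House 15 mated females per vial at 25°C and 65% humidity, renew vials on alternate days, and record deaths twice a day.

**Image for longer.** Reserve extra vials for at least a week of dissections, adjusting to a pilot curve. In D. melanogaster, oenocytes gain lipid for about three days and later lose it, while small droplets appear in nearby fat body after about day five. Your present window would miss that.

**Interpret the curves.** Where calorie-free media give different survival, the shorter time cannot reflect reserves alone. Confirm any claim of depletion with triglyceride and glycogen assays on dying flies, and label the model input with medium, strain, sex and temperature.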